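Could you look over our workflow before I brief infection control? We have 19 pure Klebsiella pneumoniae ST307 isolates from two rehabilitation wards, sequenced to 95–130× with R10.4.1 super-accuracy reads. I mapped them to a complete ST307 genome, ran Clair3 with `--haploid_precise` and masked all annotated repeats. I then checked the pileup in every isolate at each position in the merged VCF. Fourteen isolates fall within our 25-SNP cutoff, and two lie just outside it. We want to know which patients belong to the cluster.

Every position in your pileup check came from Clair3. With `--haploid_precise`, it throws away calls it judges heterozygous, and these can include real SNPs with good depth, quality and allele frequency. Your check repairs a site reported in at least one isolate, but never visits one dropped in all its carriers. Some patients may therefore look more closely linked than they are.

1. Keep your alignments, as the depth and reference are suitable. Confirm that Clair3 used the matching model, together with `--include_all_ctgs --no_phasing_for_fa`.
2. Run PACU or BCFtools independently across the whole genome. This is the most important change.
3. Filter the two outputs separately. Begin around 0.8 for allele frequency and set quality thresholds from each score distribution. Quality 30 and frequency 0.9 are too severe for these reads.
4. Merge candidates from both callers and all 19 isolates, then repeat your pileup check. Accept a base only with a clear majority on both strands, and otherwise write N.
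5. Rerun Clair3 without the haploid option to investigate disagreements. Recover a heterozygous call only when the other caller and the counts agree. Taking them all would add far more false SNPs than true ones.
6. Lift the mask wherever reads map uniquely at normal depth. Blanket masking hides differences that long reads can resolve.
7. If recombination needs removing, run Gubbins on each call set and compare the excluded regions, since uneven removal can distort distances.
8. Compare the actual sites and alleles, as equal distances can conceal different SNPs. Build both trees and mark conflicting branches as unresolved.
9. Cross-check isolates on either side of the cutoff using Snippy on Medaka-polished Flye assemblies. Assemblies can introduce false sites too, so validate both approaches against Illumina reads from a few isolates.

Tell infection control which assignments depend on the method. Evidence for the dropped calls is limited to a few Enterobacterales groups and one Clair3 version, and the merging and recovery steps have not been benchmarked.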